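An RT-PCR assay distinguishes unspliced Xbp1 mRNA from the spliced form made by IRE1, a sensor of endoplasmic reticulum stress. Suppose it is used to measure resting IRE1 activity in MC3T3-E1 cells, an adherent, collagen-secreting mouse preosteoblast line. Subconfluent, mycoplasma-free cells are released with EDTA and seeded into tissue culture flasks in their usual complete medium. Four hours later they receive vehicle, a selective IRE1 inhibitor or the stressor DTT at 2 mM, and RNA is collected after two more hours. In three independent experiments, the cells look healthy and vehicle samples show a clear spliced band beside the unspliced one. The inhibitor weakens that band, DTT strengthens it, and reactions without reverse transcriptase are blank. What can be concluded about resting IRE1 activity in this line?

The spliced band looks real. Blank reactions without reverse transcriptase exclude DNA contamination, and its opposite responses to the inhibitor and DTT tie it to IRE1. Hybrids between spliced and unspliced products can distort band proportions, but they require spliced product to exist, so they would not explain the signal away.

Does the band surviving inhibition suggest another source? Spliced RNA made before treatment takes time to decay, and inhibition is seldom complete, so weakening over two hours is what I would expect. It also suggests that IRE1 was still working between four and six hours after seeding.

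What I doubt is whether cells at that point are resting. They have been stripped of external calcium and magnesium, detached, suspended and made to attach and spread again. EDTA spares them proteolysis, but chelation and loss of adhesion can still disturb calcium handling and protein synthesis. As these collagen-secreting cells reattach and rebuild their matrix, the load on the endoplasmic reticulum may temporarily exceed its folding capacity. Stress responses commonly last for hours, and cells can look healthy throughout.

Even a small disturbance could matter, because each active IRE1 complex processes many transcripts, the product lingers, and endpoint PCR makes a modest fraction conspicuous. The DTT response shows only that splicing can rise further. A secretory line could well have real basal activity, but every flask went through the same replating, so neither the vehicle control nor three repeats can separate that from a response to handling.

The experiment therefore shows IRE1-dependent splicing in recently replated MC3T3-E1 cells, and leaves their resting activity unestablished. I am sure the design cannot distinguish the two, and I think there is a considerable risk that handling inflates the band. I would compare the six-hour sample with cultures left undisturbed for about 48 hours, still subconfluent and lysed directly in the flask. If the spliced fraction holds up in those cultures, it can fairly be called resting activity.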